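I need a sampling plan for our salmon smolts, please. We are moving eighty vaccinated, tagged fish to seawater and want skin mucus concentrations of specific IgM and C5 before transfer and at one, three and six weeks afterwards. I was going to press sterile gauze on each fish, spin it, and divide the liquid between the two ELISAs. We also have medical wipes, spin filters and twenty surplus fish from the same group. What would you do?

I would try gauze for C5 and wipes for IgM. Gauze tends to hold back salmon IgM, while wipes hold back C5, so either alone could understate one target at every visit. Support for this pairing is limited, especially for gauze on live fish, so verify it first.

Scrape your surplus fish and make three 300 µL aliquots from each sample. Place them in 0.45 µm filters, one with gauze, one with a comparable amount of wipe, and one with nothing. Centrifuge at 4°C and 13,000 × g for ten minutes. Measure both proteins against reference curves, keeping each trio on one plate. Express each material's concentration as a percentage of the control without absorbent. For each protein, adopt the material whose recovery stays high from weak samples to strong ones.

Check that it yields enough liquid and leaves skin intact. Then apply separate 2.5 × 7 cm pieces to fixed, untouched sites for about fifteen seconds. Keep them on ice in separate tubes, spin within two hours, and freeze the filtrates at −80°C, labelled by analyte.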